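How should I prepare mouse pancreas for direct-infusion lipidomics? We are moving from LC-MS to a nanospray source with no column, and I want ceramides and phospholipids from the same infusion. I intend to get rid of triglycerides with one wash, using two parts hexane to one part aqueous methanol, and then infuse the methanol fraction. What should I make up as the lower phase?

Best answer: Make up methanol with 2% (v/v) water. The water matters during the wash, whichever instrument follows. Relative to anhydrous methanol, expect pancreatic ceramide signal to drop by about a quarter at 2% water and by more than half in the familiar 95% methanol. Your major phospholipids will stay mostly in the methanol and give no warning.

Going completely dry lets noticeable triglyceride and cholesteryl ester through, which 2% water curbs. Check the residual triglyceride, and if it is too high, try larger solvent volumes or repeat washes first, rechecking ceramide signal as you do.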